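Dear student,

A nickel column is meant to catch a tagged protein from a bacterial extract. Yet some soluble proteins carrying positively charged peptides run straight through, possibly because the tag is concealed. A night in mild detergent improves their capture.

Likewise, a protein's lipid anchor should draw it into a detergent layer. Aggregated proteins partly stay behind until unfolded, probably because their anchors face inward. Both methods need the handle to be exposed as well as present, which brings me to your plan.

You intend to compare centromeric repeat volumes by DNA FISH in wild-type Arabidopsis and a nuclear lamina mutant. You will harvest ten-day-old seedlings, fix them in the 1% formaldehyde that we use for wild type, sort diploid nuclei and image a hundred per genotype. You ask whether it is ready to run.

Your handle is the repeat, and crosslinked chromatin might enclose it more in one genotype. In Marchantia lacking the lamin-like protein NMCP, routine fixation can abolish an abundant repeat's signal while sparing wild type, by an untested mechanism. In Arabidopsis this is only a suspicion, but if your most altered nuclei went dark, you would underestimate the phenotype.

Please run a pilot first. The protein chemists uncover their targets afterwards, but you should fix less at the outset, since 0.1% restores the Marchantia signal. Try 0.1%, 0.3% and 1% on both genotypes, holding time and temperature constant. Record the fraction of intact nuclei with signal, and choose one concentration that gives high, similar fractions and the usual wild-type pattern.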